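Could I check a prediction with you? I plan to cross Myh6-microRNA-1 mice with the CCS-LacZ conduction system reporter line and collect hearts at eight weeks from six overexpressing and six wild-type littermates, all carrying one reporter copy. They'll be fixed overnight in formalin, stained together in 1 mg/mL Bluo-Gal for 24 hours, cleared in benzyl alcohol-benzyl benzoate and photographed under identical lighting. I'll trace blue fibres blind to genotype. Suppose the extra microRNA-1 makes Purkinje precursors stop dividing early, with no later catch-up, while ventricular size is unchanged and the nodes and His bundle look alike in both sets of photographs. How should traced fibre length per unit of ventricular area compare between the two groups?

Precursors that stop dividing early, without catch-up, leave fewer Purkinje cells to cover a ventricle of the same size. As a rough illustration, one lost division would halve their number. Longer cells or thinner bundles could preserve some network length, but fewer branches are the likeliest outcome.

Excess microRNA-1 might instead dim the reporter and hide fibres that are present. However, Myh6 drives expression broadly in heart muscle, so general repression should also affect the nodes and His bundle, which look alike between groups. Those dense structures could saturate over 24 hours and conceal a modest reduction, but long staining also brings weak fibres above the tracing threshold, and length depends little on intensity once a fibre is visible. Erasing much of the network would probably take severalfold repression, making this the less likely explanation.

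Staining capacity could also be limiting. Bluo-Gal at 1 mg/mL is roughly 2.7 mM, so a few millilitres per heart supply milligrams of substrate against roughly micrograms of precipitate. Diffusion across the tens of micrometres overlying subendocardial fibres takes minutes, against 24 hours available, provided that solution enters the chambers. Enzyme survival is the tighter margin, because overnight formalin can inactivate much of the beta-galactosidase. That loss applies to both genotypes, and visible central structures imply surviving activity, although checking fine branches in a spare wild-type heart would show whether fixation needs shortening.

Traced fibre length per unit of ventricular area should be lower in the overexpressing hearts, with a sparser, less branched peripheral network. Since ventricular area is unchanged, this will reflect less traceable fibre. The percentage reduction need not match the loss of cells, because tracing records the length of a strand regardless of how many cells make up its thickness.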